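A quartz microbalance is meant to characterise particles bound to a vibrating crystal. Energy loss is divided by frequency shift to cancel the amount bound. With tethered particles, however, the loss grows more slowly than the shift, so samples that merely bind more look less dissipative.

Protein interaction screens divide each pair's light output by a measure of its expression. Background can grow more slowly than that measure, so abundant true partners sink down the ranking. In both fields, the divisor breaks an assumption, and the arithmetic gets mistaken for a discovery.

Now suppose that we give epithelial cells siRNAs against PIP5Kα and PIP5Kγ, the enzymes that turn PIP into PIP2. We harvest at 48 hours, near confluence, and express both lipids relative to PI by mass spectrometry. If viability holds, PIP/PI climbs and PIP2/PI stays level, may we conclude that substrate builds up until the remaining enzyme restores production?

PI is our divisor, and cell input is what it should cancel. But this knockdown can lower PI itself. A fall of one fifth would erase an equal PIP2 loss and lift unchanged PIP by a quarter, producing our whole story.

The other two fields can fit a calibration curve. We have none, because our treatment moves the reference by an unknown amount. So before invoking compensation, compare PI against its internal standard in identically seeded, counted cultures. If it shifts, try an independent measure of input. If that is too noisy, declare the result undetermined, inhibit the enzymes for 30 minutes across a dose series, and examine PI afresh.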